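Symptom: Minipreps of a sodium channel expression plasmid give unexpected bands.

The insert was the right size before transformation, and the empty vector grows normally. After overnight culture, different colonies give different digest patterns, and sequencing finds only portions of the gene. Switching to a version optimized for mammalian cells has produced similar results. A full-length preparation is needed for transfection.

Likely cause: The gene is rearranging in E. coli. Optimization for expression can leave or create destabilizing features, possibly repeats or cryptic promoters.

Stopgap: Screen additional colonies at 30 °C in a strain for unstable DNA. If independent clones still rearrange, resynthesize.

Remedy: Encode the same protein with DNA as unlike the original as you can make it.

1. Read the native sequence directly from cDNA PCR products.
2. Swap every codon for its most distant synonym, steering ties away from failed versions.
3. Clear new repeats, promoter-like motifs, GC extremes and strings of rare codons.
4. Keep the design with the lowest practical identity (matching bases ÷ coding length), and check its translation.
5. Order it with automatic optimization off.

Verification: Regrow the clone, then digest and completely sequence each transfection stock. Compare currents with mock controls, remembering that intact constructs can express weakly.

Caution: Evidence is limited to two related frog genes, and the divergence needed is unknown. Avoid recoding when studying native codon usage or RNA regulation.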